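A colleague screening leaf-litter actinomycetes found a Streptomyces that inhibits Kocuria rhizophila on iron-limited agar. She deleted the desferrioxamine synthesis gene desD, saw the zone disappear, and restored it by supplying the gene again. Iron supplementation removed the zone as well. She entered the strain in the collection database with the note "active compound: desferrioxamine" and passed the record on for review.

The genetics are sound, but the entry goes beyond them. Complementation shows that desD is needed, and iron represses the same pathway, so it adds no independent identification. Losing a siderophore can also change what else a strain makes. How often this misleads is unknown, so it needs checking in this isolate.

She should first quantify the desferrioxamines her strain releases and apply the same forms, pure by HPLC, at matching concentrations to Kocuria on the original agar. Solvent and iron-loaded compound are the controls. A slight haze would not explain a broad, clear zone.

She should also measure siderophore and activity across several iron-poor media, testing all extracts on one agar. A siderophore-rich but inactive extract would count against her assignment. Fractionating parent and mutant cultures, and assaying everything from the aqueous phase to the most hydrophobic fractions, will show whether activity travels with desferrioxamine.

If it does, and realistic doses reproduce the zone, the name can return. Meanwhile, the record should read "Inhibition requires desD and low iron; the compound is unidentified."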